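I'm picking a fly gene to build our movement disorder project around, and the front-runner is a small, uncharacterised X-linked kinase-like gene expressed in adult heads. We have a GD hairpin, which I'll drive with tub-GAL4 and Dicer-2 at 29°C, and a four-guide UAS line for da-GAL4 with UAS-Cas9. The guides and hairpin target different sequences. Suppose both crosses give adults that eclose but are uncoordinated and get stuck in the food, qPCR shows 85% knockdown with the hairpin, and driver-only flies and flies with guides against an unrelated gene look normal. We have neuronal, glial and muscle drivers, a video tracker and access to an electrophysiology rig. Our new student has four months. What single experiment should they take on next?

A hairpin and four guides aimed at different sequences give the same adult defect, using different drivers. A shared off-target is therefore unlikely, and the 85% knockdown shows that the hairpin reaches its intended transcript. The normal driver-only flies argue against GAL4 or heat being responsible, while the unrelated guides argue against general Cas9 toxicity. But would the two reagents need to share an off-target to look alike? A great many insults leave a fly staggering and stuck in the food. The hairpin, pushed hard with Dicer-2 and heat, could silence something else, while the guides could cut elsewhere or disturb a neighbouring gene. My controls contain none of those particular sequences, and the qPCR doesn't show that losing this transcript causes the defect.

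I can't work out how likely two separate artifacts are, but with such a generic phenotype they are a real risk. Tissue mapping would reuse the same reagents and inherit their faults. I need flies that lack the gene and carry neither reagent.

I would have the student make germline nulls by crossing the four-guide line to a germline Cas9 source, then score movement in mutant males against matched controls at 29°C. X linkage helps this fit into four months. I would use two independent, sequenced and outcrossed alleles, and invert the vials before eclosion so that immobile adults are counted. If the nulls are uncoordinated, the project has a footing. If they walk normally, I would hold off building on this gene. I am confident in the experiment, but unsure which result it will give.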